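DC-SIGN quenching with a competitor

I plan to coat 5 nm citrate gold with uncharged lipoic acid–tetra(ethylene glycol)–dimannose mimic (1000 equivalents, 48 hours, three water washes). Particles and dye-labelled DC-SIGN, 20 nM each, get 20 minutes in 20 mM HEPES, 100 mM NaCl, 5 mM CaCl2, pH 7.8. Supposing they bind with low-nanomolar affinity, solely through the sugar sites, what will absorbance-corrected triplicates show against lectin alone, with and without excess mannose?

Gold quenches dyes held within several nanometres, so fluorescence lost after absorbance correction reports bound lectin. Salt can clump citrate gold by screening its charge, but your particles will carry a dense, sulfur-anchored layer of hydrated glycol and sugar. This keeps them apart sterically, so 100 mM NaCl and 5 mM CaCl2 should leave them dispersed.

Expect strong quenching against lectin alone in all three replicates. A Kd of 1–5 nM gives roughly 60–80% bound at 20 nM each, and more if each particle holds several lectins. Excess mannose, at tens of millimolar or above to beat multivalent binding, will compete for the sugar sites and return fluorescence towards the lectin-only level.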